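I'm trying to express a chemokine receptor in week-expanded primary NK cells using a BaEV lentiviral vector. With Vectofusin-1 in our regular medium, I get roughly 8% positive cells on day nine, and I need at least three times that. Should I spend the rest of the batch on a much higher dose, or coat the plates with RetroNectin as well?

I would thicken the medium first. Yours is about 0.8 cP, whereas BaEV transduction of NK cells works best near 3 cP. Expect roughly fivefold over plain medium, with a smaller margin over your enhancer. Extra vector gives poor returns, and enhancers add nothing once the medium is thickened.

Prepare 3% methylcellulose (about 56 kDa) in basal medium. Run 0.1–0.8% dilutions through a capillary viscometer at 37°C, taking cP as 0.69 × sample time / water time. Interpolate log viscosity against concentration to locate 3 cP, and avoid overshooting.

Each 200 µL well needs 200 × target percentage / 3 microlitres of stock. That 200 µL must also include 100,000 cells, vector and IL-2 at 100 U/mL. Drop the Vectofusin-1, but keep BaEV, whose receptors NK cells express abundantly. Wash with warm medium after 24 hours.

This rests on few donors, so pilot it beside your current protocol and plain medium, including reduced vector doses. Compare viable positive counts on day nine and confirm that viability and killing hold up.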